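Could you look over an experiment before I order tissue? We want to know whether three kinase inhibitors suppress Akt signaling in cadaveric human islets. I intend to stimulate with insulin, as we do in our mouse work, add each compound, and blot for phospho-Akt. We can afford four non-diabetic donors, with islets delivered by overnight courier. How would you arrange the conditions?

First secure a response that your compounds can inhibit. Couriered human islets often barely respond to insulin or IGF-1, even without donor diabetes. Persistent mTOR/S6K1 feedback on IRS proteins is partly responsible, and extra insulin may not overcome a block below the receptor.

1. Rest the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose, then pick 150 per condition into 1 mL.
2. Compare vehicle, 100 ng/mL IGF-1, the mTOR-lowering sensitizer MSDC-0160, and both agents together. Try the sensitizer at 10, 20 and 50 µM.
3. After 90 minutes at 37°C, wash cold and sonicate with phosphatase and protease inhibitors.
4. Express phospho/total Akt relative to each donor's vehicle. Choose the lowest combination dose that clearly lifts Thr308 and Ser473, and confirm that phospho/total S6 drops.
5. Test your inhibitors against that restored signal.

Evidence for this rescue is limited, and not every group sees the resistance. Include a short IGF-1 pulse after starvation in your pilot. If that works consistently, you can use it instead.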